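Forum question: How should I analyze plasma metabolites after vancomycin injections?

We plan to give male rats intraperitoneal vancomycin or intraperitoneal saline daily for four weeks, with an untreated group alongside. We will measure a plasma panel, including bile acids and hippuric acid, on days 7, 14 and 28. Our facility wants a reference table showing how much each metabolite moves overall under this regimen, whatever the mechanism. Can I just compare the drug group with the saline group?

Best answer: Most people would start by comparing drug with saline, and that is the right analysis for your table.

Injected vancomycin becomes awkward when someone treats it as a host-only baseline and subtracts it from an oral arm to isolate the bacterial contribution. In male rats, repeated intraperitoneal dosing lowers plasma secondary bile acids and hippuric acid, partly as oral dosing does, so that subtraction could remove some of the effect being sought. You are asking for the overall change. A fall belongs in your table whether it comes from bacteria, the liver or the kidneys, and your saline group already accounts for the injections themselves.

For each metabolite, calculate log10(value / median of the untreated rats from the same study and day). Fit treatment and day as fixed effects and animal as a random effect. Take the vancomycin minus saline contrast, and raise 10 to that power to get a fold change. Enter each fold change, with its confidence interval, as the total effect of the injected regimen.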